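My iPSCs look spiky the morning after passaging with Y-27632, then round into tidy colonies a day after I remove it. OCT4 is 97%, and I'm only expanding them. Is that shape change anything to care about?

No, that is the normal response to Y-27632. Inhibiting ROCK relaxes the actomyosin cytoskeleton, so the cells spread and put out spiky processes, then pack together again once it is removed. Tidy colonies and 97% OCT4 are just what you want for expansion.

Carry on with the usual 10 µM for about 24 hours after passaging, and judge morphology a day or two after washout, since healthy cells can look differentiated while the drug is present. It would only deserve attention if the spiky cells persisted for several days, flat differentiated patches increased or OCT4 fell over successive passages. While the cultures look this good, it is a handy time to freeze a few backup vials.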